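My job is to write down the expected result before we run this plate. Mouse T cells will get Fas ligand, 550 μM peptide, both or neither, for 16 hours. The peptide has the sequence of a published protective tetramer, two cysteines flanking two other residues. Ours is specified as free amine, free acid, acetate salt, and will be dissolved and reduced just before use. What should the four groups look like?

Anyone would wonder about thiols oxidising in storage, but last-minute reduction covers that.

I'm tempted to copy the paper's outcome, yet my only link to it is a matching sequence. That's a partial identity, and whatever it leaves unspecified can change how a molecule behaves.

What it leaves out here is terminal chemistry. Protection by peptides like this belongs to the N-acetylated, C-amidated form, and ours has neither cap. Free-ended versions with terminal cysteines can damage lymphocytes severely, however fresh they are. So I predict healthy untreated cells, death with Fas ligand, viability well below untreated with peptide alone, and little or no rescue with both. The evidence is too slight for me to give numbers. Had I predicted protection, I'd probably have ended up doubting the paper.

Before we use any mice, I'll check the authors' end groups and request an Ac-/-NH2 batch. I'll compare the two forms alone across 10 to 600 μM for 16 hours, with equal reductant in the controls. We should look for rescue with the capped one, and only at doses that spare about 90% of the cells or more.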